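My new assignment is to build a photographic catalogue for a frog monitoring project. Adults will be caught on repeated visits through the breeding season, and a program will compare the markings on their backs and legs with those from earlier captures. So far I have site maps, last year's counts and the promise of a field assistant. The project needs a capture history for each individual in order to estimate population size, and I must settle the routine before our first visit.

I must get each frog just under clean water for its picture, with my assistant holding the ankles and easing the legs rearwards into one repeatable, slightly bent position. Snapping it dry and seated would be simpler, but I would lose the pattern in the leg folds, and even shade would leave surface shadows for the program to treat as markings. A brief immersion takes away most of those, plus the glints. Letting it paddle would change the pose between captures, so I need the hold too. I will wait for calm water and aim squarely at its back.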